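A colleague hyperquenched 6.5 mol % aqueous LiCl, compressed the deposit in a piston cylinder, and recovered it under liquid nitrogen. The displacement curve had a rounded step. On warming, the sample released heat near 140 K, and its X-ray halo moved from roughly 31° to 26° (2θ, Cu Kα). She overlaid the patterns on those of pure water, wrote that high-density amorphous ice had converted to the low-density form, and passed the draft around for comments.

The overlay cannot support that conclusion. A salt-dominated glass becomes mobile near 140 K and sheds its densification, so simple relaxation can produce all three observations.

The draft most needs the dense state's glass transition. She should pressure-anneal a sample by warming to 175 K at 1.9 GPa, decompressing at 140 K to 0.15 GPa, and quenching. She should then scan at 30 K/min just past the exotherm, avoiding crystallization, hold near 128 K for 30 minutes, cool, and rescan.

A separate transition near 120 K in the first scan would support polyamorphism. One large step near 140–142 K in both scans, matching a concentrated reference, would indicate relaxation. The rescan cannot decide alone, because polyamorphic samples can also show a large step there. Diffraction every 2 K should agree, with coexisting halos for a transition or smooth drift for relaxation.

Her composition provisionally favors relaxation, so she should drop the low-density ice label for now. Laboratories disagree about the boundary, however, and she should check it with her own concentration series.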